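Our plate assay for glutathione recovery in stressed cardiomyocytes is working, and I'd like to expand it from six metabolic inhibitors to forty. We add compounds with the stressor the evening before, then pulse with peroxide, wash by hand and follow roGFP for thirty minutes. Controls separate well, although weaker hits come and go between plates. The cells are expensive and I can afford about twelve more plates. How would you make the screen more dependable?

I'd first move the compounds to the last 30 to 60 minutes before peroxide, keeping them present through recovery. Overnight exposure lets cells compensate, changes how they adapt to the stressor and adds toxicity, all of which can make weak hits erratic. Adding them late asks what the already stressed cells depend on. Keep overnight dosing for slow-acting compounds such as 6-aminonicotinamide, and interpret those separately.

The other likely culprit is the hand wash, since leftover peroxide and a few seconds' delay both alter recovery. Try ending the pulse by adding catalase, at around 100 U/mL final, with an injector or multichannel pipette. Make peroxide fresh, use the lowest dose giving about 70 to 80% oxidation, and run only as many wells at once as you can read every minute. Pyruvate scavenges peroxide, so leave it out of the assay buffer.

Assuming 96-well plates, spend two comparing early with late dosing and washing with catalase, using your strongest and most erratic inhibitors. Use six to screen all forty in duplicate across three cell preparations, with twenty compounds per plate. That leaves room in the inner sixty wells for ten vehicle wells, six positive controls and four wells of a weak reference hit. Shuffle positions between runs and fill the edges with buffer. Save the last four plates for dose responses, unstressed cells and a second inhibitor of each promising target.

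Read a baseline before and after compound addition to catch fluorescence artefacts and resting oxidation. Finish with diamide and then excess DTT to calibrate each well. Choose one score in advance, such as area under the recovery curve normalised to peak oxidation, and express it against that plate's controls. Call hits by agreement across preparations.

If the weak reference still comes and goes after the pilot, screen fewer compounds with four wells each, dropping those with redundant targets first.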